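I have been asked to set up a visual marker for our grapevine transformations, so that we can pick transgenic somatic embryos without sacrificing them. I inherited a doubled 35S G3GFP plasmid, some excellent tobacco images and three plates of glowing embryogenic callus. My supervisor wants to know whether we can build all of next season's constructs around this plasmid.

We will be picking embryos, and none of my images shows one. That matters because in cotton, G3GFP matches sfGFP and Clover in callus, then pales in embryos while they stay bright with the same vector and promoter. Doubled 35S can still drive strong signal there at four months. That evidence is qualitative and limited to one cultivar, and G3GFP works in other crops, so grapevine needs its own check.

I will put sfGFP and Clover into our backbone as provisional references and regenerate several independent lines of each construct, plus empty vector. I will photograph callus, stage-matched embryos and young organs at fixed settings, subtract the empty-vector signal, and divide G3GFP brightness by each reference.

If those ratios drop across lines after differentiation, I should suspect the protein and switch. If everything dims, I should look at the promoter or tissue. Dim samples get PCR and a western before I call them escapes or silenced, and eventual seedlings get a segregation check. Next season's marker can wait until I have seen embryos.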